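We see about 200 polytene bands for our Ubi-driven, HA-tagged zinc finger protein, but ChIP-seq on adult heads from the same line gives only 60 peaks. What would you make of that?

I wouldn't read those counts as a contradiction. My best bet is that the head ChIP is catching only the strongest sites, with some real tissue difference on top. I'd consider these causes in order:

1. The ChIP may lack sensitivity. Polytenes align about a thousand copies of each site, whereas heads mix cell types and fix unevenly. Weak enrichment even at your best peaks would support this. Homogenize directly in 1 to 1.8% formaldehyde, fix for 10 to 15 minutes, shear to 200 to 500 bp, and aim for 20 million mapped reads in each of at least two replicates.
2. Binding may differ between tissues. Accessibility and partners vary, and Ubi expression isn't uniform either. Run an HA western on heads and glands to check for comparable amounts of full-length protein.
3. Some bands may reflect overexpression or background. Excess protein can settle in puffs and interbands. Stain untagged larvae, and compare one transgene copy with two. If the pattern changes with dose, tag the endogenous gene. If you raised the larvae at 18°C and the adults at 25°C, dose may already differ, because Ubi transgenes can give more protein at 18°C. That may not hold for your protein, so blot glands from both temperatures and count bands in larvae raised at 25°C.
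4. The analysis may be discarding sites. Check the peak threshold and whether filtering removed reads in repeats.

Start with the data you have, since that takes an afternoon. View the tracks against input, relax the cutoff, and look for a motif in the top 60 peaks. If many weaker, reproducible peaks share that motif, you are undercalling. If the 60 are strong and the rest is flat, tissue differences become more likely.

The most useful next experiment is ChIP-qPCR on heads and salivary glands from animals raised at the same temperature, starting with about 100 gland pairs per IP and an untagged control. Test a few head peaks, motif sites within bright bands, and two negative regions. If material is limiting, try CUT&RUN on glands. Compare positions as well as totals, remembering that one band can span tens of kilobases and several sites.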